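A Hydra biologist would naturally expect a wound that activates the head-promoting Wnt genes to make a head. With head and foot removed and a body wound held open, some strains oblige. The AEP strain activates the genes and grows no extra head, perhaps because inhibition in its body column is stronger.

Algae stored in darkness offer a similar surprise. Their fluorescence ratio, Fv/Fm, can look healthy when photosynthetic electron transport is undetectable. The ratio describes the potential of whatever machinery still fluoresces, and never requires it to keep running under light.

Both readings are accurate, but each stops short of the task that matters and therefore exaggerates success.

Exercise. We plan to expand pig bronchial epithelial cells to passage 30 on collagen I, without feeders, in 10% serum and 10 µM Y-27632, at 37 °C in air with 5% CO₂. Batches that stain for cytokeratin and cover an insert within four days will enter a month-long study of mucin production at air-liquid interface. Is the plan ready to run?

Solution. Batches qualify by an easy, early test for a long, demanding job. Cytokeratin and confluence correspond to the Wnt response and the fluorescence ratio, and a lasting, secreting epithelium corresponds to the head and to electron flow. Bad batches could therefore qualify.

Under these conditions they almost always do. Cells expanded this far in air cover the insert, then detach within roughly two weeks, leaving nothing to study. The analogies do not point to oxygen, and why it matters is unknown. Unlike the Hydra problem, this one is remedied by changing the culture's history, with no need for different stock. Low oxygen supplied only on the inserts comes too late.

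Amend the plan to use 2% O₂ from isolation through the whole expansion. Differentiate at ambient oxygen and retain Y-27632, since late-passage sheets generally develop gaps without it. Admit a batch only when passage 30 pilot inserts keep their resistance for at least three weeks and stain for mucins.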